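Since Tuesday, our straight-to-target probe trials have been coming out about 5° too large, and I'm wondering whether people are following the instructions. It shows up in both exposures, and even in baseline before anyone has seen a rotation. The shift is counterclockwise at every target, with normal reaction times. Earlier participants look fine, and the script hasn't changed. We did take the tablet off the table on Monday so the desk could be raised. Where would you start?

I'd start with the tablet, which probably went back rotated about 5° relative to the screen. A uniform shift that appears in baseline, starting the day after the move, points to geometry rather than instructions.

1. Check the tablet's alignment. Slide the stylus along a straightedge aligned with the display's forward axis, without using the tablet's edge as a guide, and inspect the raw coordinates. Repeat sideways. If both lines are tilted about 5°, square the tablet and recalibrate.
2. If the tablet is square to the display, check whether the whole setup now sits at an angle to the chair, or whether the new height has changed arm posture. Restore the original seating relative to the desk, although posture usually produces biases that vary across targets.

Afterward, run a lab member through baseline without a cursor, since visible feedback lets people compensate and hides the fault.

Measure the angle before moving anything, because you'll need it for the data collected since Tuesday. Those sessions are probably usable after subtracting each person's baseline probe angle at each target. However, a rotated tablet also added a small visuomotor rotation throughout, so flag them and check that your conclusions hold without them. Once it's fixed, tape the tablet's corner positions or fit stops to the desk.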